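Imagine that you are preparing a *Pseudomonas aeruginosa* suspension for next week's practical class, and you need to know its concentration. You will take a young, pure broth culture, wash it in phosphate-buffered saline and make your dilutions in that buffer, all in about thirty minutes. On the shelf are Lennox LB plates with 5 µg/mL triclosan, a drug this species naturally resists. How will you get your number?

You will be tempted by those plates, but your number would come out low. The time in buffer and the triclosan act together, and somewhere between a quarter and four-fifths of the colonies never appear, depending on your strain. Put that same suspension on agar without triclosan and you get more. We don't know the mechanism. With a pure culture, you can avoid the loss by doing every step promptly in LB broth. But if your cells have been in the saline, leave those plates on the shelf and count on triclosan-free Vogel–Bonner minimal agar.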